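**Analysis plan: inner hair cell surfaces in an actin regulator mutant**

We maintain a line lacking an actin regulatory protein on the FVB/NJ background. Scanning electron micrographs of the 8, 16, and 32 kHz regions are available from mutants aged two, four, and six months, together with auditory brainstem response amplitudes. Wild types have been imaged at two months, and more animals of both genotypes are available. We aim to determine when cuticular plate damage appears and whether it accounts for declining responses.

**Reference animals.** Scoring will wait until we have added four- and six-month wild-type littermates, with hearing tests and images of the same regions. This is the priority. Normal FVB/NJ plates can enlarge and carry a small knob by about four months, then spread over supporting cells by six. Using the two-month images throughout could therefore create an apparent progression, and good wild-type hearing would not exclude that error.

**Criteria.** A reader unaware of genotype will record apical area and knob presence separately at a fixed viewing angle. Limits will come from controls of the corresponding age and position. Criteria that flag many older controls will be revised before genotypes are compared.

**Plate interior.** Surface images may leave older controls and swollen mutants indistinguishable, so we will reserve cochleas from both genotypes for transmission electron microscopy of radial sections. A dense, homogeneous plate will count as normal even if it overhangs a neighbor. Discontinuity, or displacement to the cell border with the apex protruding into the scala media, will count as pathology.

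**Labeling.** Confocal imaging will test whether actin and spectrin fill the plate evenly, apart from the former kinocilium site, within a ring of microtubules. Central gaps containing microtubules will suggest remodeling. This distinction is established only through two months, so we will first verify the normal pattern in older controls.

**Relation to hearing.** For each mouse and region, we will divide affected cells by examined cells, once for plates and once for bundles. Each fraction will be plotted against amplitude loss at the corresponding frequency, relative to wild types of the same age.

**Limits.** The normal change has been described in one colony, and its size, cause, and precise onset are unknown. We will include it in our reference description only if our controls confirm it, and will not extend it to outer hair cells or other strains.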